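Dear colleague,

Whatever makes something easy to collect may also make it different from the things you fail to collect.

Consider bacteria on seedling roots. Clumping strains build thick films that shear away during rinsing, while dispersed strains have less to lose. Count colonies from the washed roots, and you will underrate some of the best colonizers.

Or consider releasing epithelial cells from early rhesus placenta by repeated enzyme digestion. The late rounds can be much richer and purer, possibly because the early ones mostly clear the surface. Anyone who stops after three gets a poor impression of what the tissue holds.

In both cases, handling decides which cells get a vote. That brings me to your project.

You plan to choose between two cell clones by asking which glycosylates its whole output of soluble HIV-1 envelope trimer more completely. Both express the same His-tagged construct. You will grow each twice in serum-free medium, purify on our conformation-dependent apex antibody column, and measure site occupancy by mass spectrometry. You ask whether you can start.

Your column also admits only some candidates to the count, and the excluded ones may be distinctive. They are your sheared film, or your undigested tissue. A clone that secretes many poorly glycosylated trimers could look as good as its rival if those trimers flow through. Gentler rinsing or longer collection is unlikely to rescue you, though, since the preference belongs to the antibody.

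Please change the purification first. Such an antibody can lift apparent occupancy by some 20 percentage points or more, even at the opposite end of the molecule. The evidence is slim, and a link through faulty folding is only a suggestion. Send half of each harvest through nickel resin and size exclusion, and confirm the trimer peak on a native gel. Analyze it alongside the antibody-purified half, keeping sites separate because averaging hides the gap. Then choose your clone from the nickel-purified results.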